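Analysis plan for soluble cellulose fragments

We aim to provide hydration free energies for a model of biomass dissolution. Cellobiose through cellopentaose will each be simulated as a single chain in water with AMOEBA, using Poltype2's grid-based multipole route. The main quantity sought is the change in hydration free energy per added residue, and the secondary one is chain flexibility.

Each value arises from gradually switching on a chain's interactions with water and summing the free energy changes along the way. Hydroxyl groups contribute heavily, so their parameters matter more as the chain grows. Poltype2 normally reduces their oxygen quadrupoles to 70% of the gas-phase values. This leaves glucose around 4–5 kcal/mol less favourably hydrated than its most cited reference. In short β1→4 chains, restoring the quadrupoles adds roughly 3 kcal/mol of favourable hydration per extra residue, a dependence that error bars from default runs would never reveal.

First, we will verify the factor actually written to each file and produce matched 70% and 100% sets.

Second, we will test both on β-glucose under identical conditions. Our target will be −25.5 kcal/mol, although a competing derivation gives about −18 and would argue for the reduction. Results of approximately −20.5 and −26 will qualify the 100% set. We will prefer 70% if it already yields about −25, or if 100% goes several kcal/mol beyond the target.

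Third, we will run all chains with both sets and calculate each increment as ΔG(n + 1) − ΔG(n), with uncertainties from independent repeats. Full quadrupoles put cellobiose near experiment, and we will confirm that in our setup. Longer chains lack that validation, so their values will be presented as predictions.

Fourth, we will record glycosidic torsion distributions and hydrogen bonds within each chain. Full quadrupoles produce more internal bonds and a tighter spread of conformations, so flexibility will be reported for both sets.

Fifth, any later simulation of concentrated hydrolysate, above 0.5 mol/kg, will be checked against diffusion measurements. At several mol/kg, glucose is already too slow with the default, and about twice as slow again with full values.

If the monomer test qualifies the 100% set, its increments will go into the dissolution model.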